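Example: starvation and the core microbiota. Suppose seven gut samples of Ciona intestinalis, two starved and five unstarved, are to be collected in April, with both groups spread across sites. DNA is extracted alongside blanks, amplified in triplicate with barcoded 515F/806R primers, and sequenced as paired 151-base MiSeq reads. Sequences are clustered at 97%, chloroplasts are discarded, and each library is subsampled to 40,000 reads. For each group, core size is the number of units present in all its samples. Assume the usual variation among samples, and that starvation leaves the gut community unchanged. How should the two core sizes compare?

If starvation changes nothing, it seems that the two cores should be about the same size. Both groups come from the same season, span several sites, and are processed identically. Subsampling to 40,000 reads also gives every library the same depth.

However, the groups face different tests for membership. A unit enters the starved core by appearing in two samples, whereas it must appear in five to enter the unstarved core. Each added sample can remove units from a core but can never add any. This would matter little if nearly every unit were either always present or confined to one sample, but gut communities usually contain many that are patchily distributed or close to the detection limit.

Consider a unit with an independent 50% chance of being detected in any sample. It has a 25% chance of appearing in both starved samples, but only about a 3% chance of appearing in all five unstarved samples. Even with an 80% detection rate, the chances are 64% and 33%. For a rough illustration, a community with 50 universal units and 400 units at 50% detection would give expected cores of 150 and about 63, with no biological difference between the groups. Equalising reads per library does nothing to correct this.

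A fair comparison uses equal numbers of samples. We can calculate the core for each of the ten possible pairs of unstarved samples and see where the starved pair falls, matching sites where possible. With only one starved pair, that comparison will be descriptive.

As the analysis stands, the starved core should be larger, quite possibly severalfold, simply because it is the overlap of fewer samples. That difference would not be evidence of an effect of starvation.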